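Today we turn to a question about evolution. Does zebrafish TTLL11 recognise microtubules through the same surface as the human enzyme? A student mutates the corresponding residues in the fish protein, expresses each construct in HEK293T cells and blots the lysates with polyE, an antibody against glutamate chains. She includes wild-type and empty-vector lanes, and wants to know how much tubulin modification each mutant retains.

Before she measures anything, she must establish which bands are tubulin, because polyE detects glutamate chains on any protein. In these cells, TTLL11 can also modify an unidentified substrate lying between α- and β-tubulin, and it keeps doing so when microtubule binding is impaired. If she boxes the whole region, or calls the first band under α "β", a defective mutant will look active. She might then conclude that the binding surface is not conserved. Subtracting empty vector will not save her, since the transfected enzyme creates that signal.

She should therefore resolve the two tubulins, locate each with its own antibody on the same membrane and box anything between them separately. Her readout is β, because α in HEK293T is mostly tyrosinated and a poor substrate. She divides β polyE by total tubulin, subtracts the empty-vector ratio and scales to the corrected wild type at comparable enzyme expression.

The extra band is known only from qualitative overexpression blots, and the fish enzyme may behave differently. Overlaying her channels will tell her.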